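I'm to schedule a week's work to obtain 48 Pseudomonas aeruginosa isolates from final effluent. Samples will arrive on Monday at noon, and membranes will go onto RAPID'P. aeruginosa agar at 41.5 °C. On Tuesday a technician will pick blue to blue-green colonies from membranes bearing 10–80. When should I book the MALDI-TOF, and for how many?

Before booking anything, I notice that the instrument will see only what a rigid screen lets through. A screen modelled on ideal positives keeps losing the less ideal ones in natural material. Sequencing has this trouble when an abundance cutoff, tuned on a mixture of plentiful species, erases the rare members of real communities.

Our ideal is a blue colony. If wild P. aeruginosa look otherwise, they'll go in the bin on Tuesday, and I'll be scheduling more sampling to replace isolates we had already grown.

They mostly do look otherwise. True effluent colonies on this medium usually carry some brown, whereas pure blue or green usually means another organism. So Tuesday's instruction will be to take 72 colonies across blue, green, brown and mixed shades, and restreak them directly on nine plates of the same agar. After another 21 ± 3 hours at 41.5 °C, roughly a quarter should have failed, while nearly all the true ones regrow. I'll book Wednesday afternoon for about 54 identifications.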